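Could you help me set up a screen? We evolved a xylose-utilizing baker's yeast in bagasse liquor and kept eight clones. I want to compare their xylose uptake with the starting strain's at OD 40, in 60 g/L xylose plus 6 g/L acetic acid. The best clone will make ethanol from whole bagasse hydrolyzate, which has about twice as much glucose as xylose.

The standard move is to pregrow everything on xylose to remove lag, but that bypasses the glucose-to-xylose transition, which evolution may have improved. Your best production clone could look mediocre.

Grow every strain, ancestor included, on each sugar separately. Harvest while sugar remains, wash and pitch. Calculate xylose consumed / (time × mean biomass) over a shared period starting at pitching and ending before depletion. Rank the two sets separately, favoring the glucose-grown order for your feed. Engineered pathways are regulated differently from native ones, so let this comparison show whether the order actually changes.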